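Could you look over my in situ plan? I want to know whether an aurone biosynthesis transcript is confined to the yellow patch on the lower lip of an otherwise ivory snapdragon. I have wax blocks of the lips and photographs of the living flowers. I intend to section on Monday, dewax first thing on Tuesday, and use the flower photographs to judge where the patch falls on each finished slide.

What catches my eye is the gap between Monday and Tuesday, when your sections may still show the patch. Yellow aurone glycosides dissolve in water, so you might expect embedding to leave none. Yet snapdragon sections can keep visible colour in wax and lose it during dewaxing and in situ processing, though this rests on sparse evidence. Your flower photographs show a curved lip, from which you would have to estimate the position of each slice.

Cut sections that run from yellow into ivory tissue. Examine them in wax, photograph any colour, and record which section appears in each image. Then dewax and hybridize as planned, and set each developed section beside its earlier picture.

Pale yellow at the rim could have been extracted already. Before claiming that expression stops exactly at the edge, halve a flower along its midline, hand-section one half fresh, and take the other to wax sections. Compare colour limits at mirror-image positions, allowing for thickness and shrinkage. On Tuesday, start with the camera.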